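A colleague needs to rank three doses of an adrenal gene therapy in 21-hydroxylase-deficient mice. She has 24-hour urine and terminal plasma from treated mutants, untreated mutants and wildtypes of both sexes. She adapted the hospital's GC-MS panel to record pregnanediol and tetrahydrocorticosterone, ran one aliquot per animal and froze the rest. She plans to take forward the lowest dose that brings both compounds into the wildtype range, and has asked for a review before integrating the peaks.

Adapting a human panel is customary, but it overlooks how heavily mice hydroxylate their excess progesterone. The demonstrated urinary marker in both sexes is tetrahydroprogesterone with three additional hydroxyls, tentatively at 6, 11 and 16. Pregnanediol may work, but it is unproven. Tetrahydrocorticosterone helps only in females: it is undetectable even in wildtype males, so untreated males would meet that criterion.

Before ranking doses, she should rerun untreated mutant and wildtype urine in full scan, comparing within each sex. She is looking for a mutant-enriched compound of nominal mass 366, whose methyloxime-trimethylsilyl derivative is calculated at 683, with fragments at m/z 652 and 562. Tetrahydrocortisol shares these masses, so she must check the whole spectrum and retention index before selecting ions. Without a standard, identity remains tentative and amounts semiquantitative.

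She can then measure how far each dose moves this peak toward same-sex wildtype values. Its response to treatment has not been established, so she should accept the ranking only if plasma progesterone supports it.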